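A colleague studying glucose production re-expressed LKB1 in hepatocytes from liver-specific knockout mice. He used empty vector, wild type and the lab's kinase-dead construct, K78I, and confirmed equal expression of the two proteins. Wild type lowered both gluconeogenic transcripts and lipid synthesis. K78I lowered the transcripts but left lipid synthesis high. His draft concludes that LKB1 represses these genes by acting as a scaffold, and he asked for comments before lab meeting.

Repeat the experiment with D194A, an inactive allele, beside the three existing conditions at matched protein levels. K78I reportedly retains around 10% of wild-type activity, so its rescue may be catalytic. In tumors, it can restore a nearly normal expression profile while failing to slow growth, whereas D194A resembles the knockout transcriptionally. The lipid result does not establish inactivity, because that response could simply need more enzyme activity.

Next, measure what each allele does in these hepatocytes, since the 10% figure is approximate and may depend on substrate and expression. Blot for phospho-SIK and phospho-AMPK against empty vector. Include wild-type lysate diluted into knockout lysate, going below one part in ten. A blank K78I lane means little if those dilutions are also blank.

Then calculate a rescue fraction for each phenotype as (mutant − empty vector)/(wild type − empty vector). For transcripts, use log expression of genes that wild type clearly changes. A value near one means full rescue, but a weak enzyme can achieve that if the response saturates.

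Read the two mutants together. If only K78I represses the genes, low activity probably suffices. If neither lowers lipid synthesis, that function probably needs more activity. If both repress the genes, the scaffold proposal has support.

Wherever a mutant fails, check that it localizes normally and still binds STRAD and MO25, because a damaged protein could lose scaffolding too. Restoring repression in knockout cells with a constitutively active SIK would further support a catalytic route.

For lab meeting, he should call K78I hypomorphic and say that it restored gene repression but not control of lipid synthesis. This is consistent with different activity thresholds, although he has not titrated them. He should add that deciding for or against scaffolding requires the inactive allele.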